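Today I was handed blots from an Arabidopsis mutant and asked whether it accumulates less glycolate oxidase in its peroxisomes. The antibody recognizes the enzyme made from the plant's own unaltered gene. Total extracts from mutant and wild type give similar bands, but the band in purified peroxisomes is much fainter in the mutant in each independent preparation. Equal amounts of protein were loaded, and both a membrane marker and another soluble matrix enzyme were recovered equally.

My first thought is whether a faint organelle band could mislead me. It can when an HA-tagged carrier is sent to peroxisomes, since cargo may arrive while little protein remains. Here I am looking at a native, untagged resident enzyme, so that concern does not apply and I need no cargo assay or extra loading. I will quantify the bands within the linear range, normalize to the markers and compare replicates. I can report reduced peroxisomal accumulation in the mutant, then test import directly if we want the mechanism.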